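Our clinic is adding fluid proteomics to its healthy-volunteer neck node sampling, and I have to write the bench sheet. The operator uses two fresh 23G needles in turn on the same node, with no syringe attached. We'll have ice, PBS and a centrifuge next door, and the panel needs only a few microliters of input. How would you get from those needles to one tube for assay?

Running short of liquid is the usual fear, but your panel needs far less than a flush provides. What can run short is the protein in it. Rinsing out any tiny sample trades concentration for volume, so the amount originally captured can matter more than its purity. Your needle contents will end up around a hundred times weaker, and using the leaner needle, or merging all the rinses, could erase low-abundance proteins.

The better needle appears to be the second, whose profiles are richer and vary less between people. This is a preliminary observation without a confirmed mechanism. It may bring more visible blood, though blood alone doesn't seem to supply that richness.

Flush each needle four times with 1 mL of ice-cold PBS into separate tubes. Spin at 400 g for five minutes and freeze the supernatants individually at −80°C. Treat a needle filled with finger-prick blood likewise as a control. Log the colour, and send needle two, flush one.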